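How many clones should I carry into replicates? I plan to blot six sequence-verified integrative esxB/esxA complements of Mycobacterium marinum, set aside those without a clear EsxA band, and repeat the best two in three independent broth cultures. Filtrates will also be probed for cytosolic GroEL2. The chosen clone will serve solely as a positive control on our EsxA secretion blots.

Best answer: Most people would worry about lysis masquerading as secretion, but your GroEL2 probe covers that.

A subtler question is whether you should choose clones by protein abundance. That misleads when the eventual readout reaches its maximum on a small fraction of the normal supply. Intracellular growth is probably such a readout: an esxB/esxA complement can grow about as well as wild type with no visible EsxA, so screening by band can discard good growth controls.

Your eventual readout, however, is the blot itself. A clone without a band cannot be its positive control, however well it might grow inside cells.

Go ahead with the two that give the clearest filtrate bands without GroEL2. Run your three independent cultures of each beside wild type and the deletion mutant, and keep the more consistent clone.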